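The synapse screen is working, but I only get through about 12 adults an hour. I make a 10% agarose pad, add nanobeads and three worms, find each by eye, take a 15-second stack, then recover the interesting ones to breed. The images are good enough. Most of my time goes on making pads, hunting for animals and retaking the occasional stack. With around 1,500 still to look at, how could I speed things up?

I'd put 15 to 20 worms on each pad and make the pads in batches. You currently pay the setup cost for every three animals, while the stacks themselves take only three minutes of each hour.

Cast the session's pads together between slides with tape spacers, and keep them sandwiched in a humid box until needed. Use synchronized adults, since similar sizes immobilize evenly, and let them crawl briefly on an unseeded plate to shed bacteria. Transfer them together into about 1 µL of beads and nudge them into short rows with an eyelash before adding the coverslip. Start with ten until you can do this before the drop dries.

To cut the hunting, keep the group within a few millimeters and mark its location under the slide. Take a low-magnification overview, save each position if you have a motorized stage, and run the stacks as a multipoint list while you mount the next slide. With a manual stage, just work along the rows. If retakes are due to movement, use less liquid and let the animals settle for a couple of minutes.

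The overview also serves as your recovery map. Worms can shift when you lift the coverslip, so leave gaps and lift without sliding. If you lose track of a hit, single out all the possible animals and rescreen their progeny. Aim for under 30 minutes on the pad, and check recovery on your first batch.

If pads still slow you down, try ten-minute mounts directly on glass in cold 30% Pluronic F127, which sets as it warms. Adults crawl through the gel alone, so mix in 30 µm spacer beads and press the coverslip down to them, flattening the worms to about half their diameter. The nose still moves, and behavior in the gel varies between labs, so check a few stacks for blurred synapses before switching.

I'd expect 30 to 40 animals an hour, which would cut your remaining 125 hours to about 40 or 50. If arranging worms becomes the slow step, try grooved pads cast on a vinyl record. If the phenotype is visible through the eyepieces, score by eye and take stacks only of candidates, after checking that you can spot a known mutant blind. Microfluidics is only worthwhile for 1,500 animals if a nearby lab already has it working.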